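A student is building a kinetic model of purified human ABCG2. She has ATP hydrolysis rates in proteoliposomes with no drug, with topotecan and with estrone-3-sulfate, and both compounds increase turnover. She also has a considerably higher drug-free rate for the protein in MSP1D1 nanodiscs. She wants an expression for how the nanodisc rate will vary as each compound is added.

The usual approach multiplies the new baseline by the liposome fold stimulation, perhaps with a cap. This wrongly assumes that the direction of the effect belongs to the drug alone.

Instead, let a fraction f of transporters cycle loaded and the remainder cycle empty. Their contributions add:

v ≈ (1 − f) × v_empty + f × v_loaded.

Subtracting the baseline gives:

v − v_empty ≈ f × (v_loaded − v_empty).

Concentration sets f, but the difference in parentheses sets the sign. Once an environment pushes v_empty past v_loaded, stimulation turns into slowing. Nothing makes v_empty an upper limit, either. In these discs, she should expect the order topotecan < no drug < estrone-3-sulfate, probably because the larger topotecan retards closure.

To fit the model, she should titrate each compound in each system, with drug-free and inhibitor controls, and estimate v_loaded from each plateau. Support for the reversal is limited, so she should verify the signs with newly reconstituted protein. These parameters describe ATP consumption, and flux needs its own measurement.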